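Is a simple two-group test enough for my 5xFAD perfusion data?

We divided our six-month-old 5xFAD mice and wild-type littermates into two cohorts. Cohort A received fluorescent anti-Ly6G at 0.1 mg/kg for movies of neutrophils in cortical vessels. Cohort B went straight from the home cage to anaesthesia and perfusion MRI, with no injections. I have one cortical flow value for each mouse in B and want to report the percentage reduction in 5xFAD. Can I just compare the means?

Comparing group means is the standard approach, and its weak spot in projects like this appears when flow is measured after neutrophil labelling. A small, non-depleting dose of anti-Ly6G can boost flow in amyloid mice while leaving wild-types much the same, probably by freeing adherent cells from capillaries. The gap then looks too narrow. That rests on little evidence, and reports from different labs are mixed, so check it with pre-injection baselines and vehicle controls if you ever want flow values from labelled mice.

Your flow values all come from cohort B, which never received antibody. The problem cannot arise there, so go ahead.

Plot the individual mice and, provided the distributions look reasonable, run Welch's t-test. Calculate the percentage reduction as 100 × (wild-type mean − 5xFAD mean) / wild-type mean. For a 95% interval, resample mice within each genotype several thousand times, recalculate the percentage, and take the 2.5th and 97.5th percentiles. State which cohort supplied the measurements, and report the reduction as it stands.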